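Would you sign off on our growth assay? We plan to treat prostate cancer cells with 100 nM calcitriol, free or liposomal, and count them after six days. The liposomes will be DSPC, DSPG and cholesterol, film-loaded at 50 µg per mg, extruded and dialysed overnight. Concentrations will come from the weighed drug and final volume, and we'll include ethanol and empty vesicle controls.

One of your treatments gets purified after weighing, and the other doesn't. Weighing only fixes a dose if nothing is subsequently thrown away, and cleaning up particles throws away all that they haven't captured. Your liposomal wells would be short of drug, neither control would reveal it, and encapsulation would appear to weaken growth inhibition.

Expect about 2 nM in those wells. Whether anionic or cationic, DSPC and cholesterol vesicles hold on to just 2% or so of calcitriol, probably because their straight chains squeeze it out. Make them with unsaturated DOPC, which brings that to about 60%. Size and zeta potential will hardly differ, so confirm the content by reversed-phase chromatography after dialysis. Calculate your 100 nM from that measurement, and match the empty vesicles to the resulting lipid dose.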